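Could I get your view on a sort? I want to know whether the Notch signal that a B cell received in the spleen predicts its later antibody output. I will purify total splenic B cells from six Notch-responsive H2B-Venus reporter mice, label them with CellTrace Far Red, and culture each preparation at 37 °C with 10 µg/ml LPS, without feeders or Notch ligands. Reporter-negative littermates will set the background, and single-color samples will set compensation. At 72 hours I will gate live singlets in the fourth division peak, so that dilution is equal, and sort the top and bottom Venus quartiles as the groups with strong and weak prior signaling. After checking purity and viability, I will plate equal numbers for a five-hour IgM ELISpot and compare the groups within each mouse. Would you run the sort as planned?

Your division gate deals with a real difficulty. H2B-Venus is stable and is shared between daughter cells, so without that gate a dim cell might simply have divided more. Littermates and single-color samples cover background and spillover, while plating equal numbers of live cells and comparing within mice take care of survival and differences between animals.

Equal dilution only preserves the original ranking, though, if little new Venus is made. After four divisions, a cell retains about a sixteenth of what it carried out of the spleen, so even modest synthesis over 72 hours could outweigh the inherited signal. Does leaving out ligands guarantee that the reporter is silent? LPS blasts cluster and may present ligands to one another, and activation greatly increases transcription and translation, which could raise even basal reporter output. Reporter-negative cells cannot reveal this, because they have no reporter to express.

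That matters because cells becoming plasmablasts are changing their protein production most of all. If they make more Venus, your top quartile will yield more IgM spots, and you will credit splenic Notch for something that arose in the dish. If differentiation lowers reporter expression, a real relationship could vanish or reverse. Either pattern could repeat in all six mice with excellent sort purity. I cannot tell how much new synthesis there will be, but a measurement at 72 hours cannot separate it from old protein.

Reading Venus before culture removes that ambiguity. It also lets you recognize marginal zone cells before their markers shift. They depend on Notch2 and respond especially strongly to LPS, so they could produce an association that only reflects subset identity.

I would move the Venus sort to the day of isolation, taking the top and bottom quartiles within the follicular gate, and separately within the marginal zone gate if numbers allow. Then label and culture the fractions in parallel, collect the fourth division peak regardless of its Venus level, and run your ELISpot.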